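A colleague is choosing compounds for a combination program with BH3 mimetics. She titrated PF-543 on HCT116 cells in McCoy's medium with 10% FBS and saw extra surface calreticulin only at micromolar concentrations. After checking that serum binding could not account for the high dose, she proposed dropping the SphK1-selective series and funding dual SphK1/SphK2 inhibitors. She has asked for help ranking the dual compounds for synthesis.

Review: The ranking should wait, because the need for dual inhibition has not been shown. Her medium supplied sphingosine-1-phosphate (S1P) throughout treatment. Cells with fully inhibited SphK1 could still have received its product, and the binding control says nothing about that. She risks discarding a useful series.

She should plate for 24 hours, rinse, and repeat the titration in 5% delipidated FBS beside 5% ordinary FBS. Each arm needs a submaximal mimetic dose, inhibitor-only controls and 20–24 hours of treatment. Enhancement is the combination signal divided by the mimetics-only signal from the same arm.

If 100 nM PF-543 enhances calreticulin in delipidated serum, she should retain the selective series and confirm SphK1 genetically in that medium. If the micromolar requirement survives with SphK1 demonstrably inhibited, SphK2 and off-target activity deserve investigation.

Masking by S1P is still a hypothesis, which she can test by restoring albumin-bound S1P to its ordinary level. Even a clear nanomolar response would not guarantee efficacy in animals, where S1P can be plentiful.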